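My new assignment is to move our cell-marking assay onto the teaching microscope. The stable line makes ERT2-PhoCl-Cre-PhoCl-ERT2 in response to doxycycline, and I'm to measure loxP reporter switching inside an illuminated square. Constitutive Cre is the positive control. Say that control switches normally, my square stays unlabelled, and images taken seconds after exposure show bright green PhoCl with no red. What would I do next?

The layout catches my eye, because Cre enclosed by two PhoCl-ERT2 cages is known to fail in stable, inducible HEK293T cells. In that failure, though, the protein turns red and recombination still doesn't follow. Mine would be staying green.

Could I have missed the red? It fades over minutes, but these images would be taken within seconds. The green tells me that the protein is expressed, and the positive control tells me that the reporter can switch. So I'd be stuck at photoconversion, before any question about released Cre comes up. Moving the anchors around wouldn't help, since every arrangement needs that first step.

This is ordinary microscope troubleshooting. I'll confirm that the source and filters deliver 405 nm light and that the red channel is set correctly. Then I'll measure power at the sample and divide by the illuminated area, aiming initially for 0.5 mW/mm² for 30 seconds. I'll adjust the exposure until I see immediate conversion, then repeat the assay with the same cells and a doxycycline-only control.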